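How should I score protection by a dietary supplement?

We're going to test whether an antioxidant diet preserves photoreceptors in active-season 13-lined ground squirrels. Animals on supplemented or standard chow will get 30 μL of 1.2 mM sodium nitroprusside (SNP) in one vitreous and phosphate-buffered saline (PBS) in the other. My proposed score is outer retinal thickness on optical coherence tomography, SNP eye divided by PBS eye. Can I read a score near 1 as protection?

Each score comes from two retinas that can both lose thickness. With that dose and volume in active squirrels, something like half of the PBS eyes are damaged along with the SNP eyes. Saline injection alone doesn't produce this degeneration. SNP's effect probably extends to the second eye, by a path nobody has pinned down.

The damage there runs from barely visible to as bad as on the treated side. A score near 1 could therefore mean that both retinas survived or that both thinned together, and you could credit the diet for some of your worst outcomes.

Scan every eye before injection. From day 14 onward, return to several registered locations, because one spot can miss a patchy lesion, and calculate baseline thickness minus follow-up thickness. Analyze the PBS eye's loss as a second outcome. Within each diet, also randomize some squirrels to vehicle only, giving you retinas with no SNP exposure.

Drop the ratio, and conclude that the supplement protects only if it reduces SNP animals' loss relative to their diet-matched vehicle controls.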